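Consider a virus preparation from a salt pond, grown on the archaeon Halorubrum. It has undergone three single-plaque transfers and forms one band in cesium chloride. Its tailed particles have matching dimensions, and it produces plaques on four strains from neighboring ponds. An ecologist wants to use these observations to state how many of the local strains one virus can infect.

Count the genomes first, by assembling de novo all clean reads from the preparation's nuclease-treated particles. To see why, suppose it holds viruses A and B. Equal densities give one band, similar shapes give one morphotype, and traveling together gives shared plaques. Lysis could then appear on hosts of A or B. Every observation therefore fits either one virus or two, whereas dissimilar genomes assemble separately. If several appear, test fresh single-plaque lysates with primers specific to each to see whether they separate. Until the contents are established, the four hosts belong to the preparation.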